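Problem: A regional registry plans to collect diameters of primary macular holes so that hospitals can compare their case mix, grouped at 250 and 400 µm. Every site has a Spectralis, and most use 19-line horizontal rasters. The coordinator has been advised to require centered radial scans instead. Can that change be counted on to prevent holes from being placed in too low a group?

Answer: You can count on it to avoid the raster's shortfall relative to radial sizing, which averages about 50 µm and changes the group for about one hole in five. Repeatability stays broadly similar, so readers can still disagree near a cutoff, and radial values are not proven closer to true size.

Action: Adopt the change. Have every site manually center 24 radial sections on the hole, select the widest section, and measure its narrowest gap parallel to the pigment epithelium, avoiding any operculum. Make scan mode a required field, and compare hospitals on the radial values.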